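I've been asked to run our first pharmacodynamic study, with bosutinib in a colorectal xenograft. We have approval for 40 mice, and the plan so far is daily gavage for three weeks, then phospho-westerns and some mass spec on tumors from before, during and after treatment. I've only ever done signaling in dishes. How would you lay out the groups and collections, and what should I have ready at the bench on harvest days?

I'd use seven groups of five: a pretreatment baseline, then vehicle and bosutinib groups at day 3, day 21 and a week after the last dose. The five spares cover failed grafts. Keep that final vehicle group, since tumor size affects signaling and recovery can lag behind drug clearance. Src signaling can stay low for one to three weeks after a course of dasatinib. Bosutinib may differ, but if you need to see recovery, put any leftover spares toward a later collection with matched controls. If your line grows too fast for controls to last four weeks, shorten dosing to two. If take is poor, drop day 3.

Randomize at 150 to 200 mm³. A usual dose is 100 to 150 mg/kg in 0.5% methylcellulose with 0.4% Tween 80, at 10 mL/kg, subject to your protocol. Weigh daily and measure tumors two or three times weekly. Collect on-treatment tumors three hours after gavage, staggering doses ten minutes apart and alternating arms.

On harvest days, have liquid nitrogen, dry ice, labeled cryovials, foil, instruments, a chilled dish, a balance, formalin, EDTA tubes, a timer and a second person. Phosphorylation shifts within minutes of losing blood supply, so take one mouse at a time, use the same euthanasia method, and aim to freeze within a minute or two. Freeze separate pieces for westerns, mass spec and backup, avoiding necrosis, and fix a slice. Your partner can collect blood for plasma drug levels. Rehearse on a spare animal first.

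Store at -80°C and pulverize while frozen. For westerns, homogenize 20 to 30 mg in about 300 µL of cold RIPA with protease and phosphatase inhibitors, including 1 mM activated orthovanadate. Load 20 to 30 µg and probe pSrc Y416, paxillin Y118, FAK Y576/577 and their totals. Choose rabbit primaries, because anti-mouse secondaries detect mouse IgG in the tumor.

For mass spec, reserve 50 to 100 mg for lysis in fresh 8 M urea with inhibitors. Ask your core for phosphotyrosine enrichment, since global enrichment misses most of the sites you want, and a combined human and mouse database search.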